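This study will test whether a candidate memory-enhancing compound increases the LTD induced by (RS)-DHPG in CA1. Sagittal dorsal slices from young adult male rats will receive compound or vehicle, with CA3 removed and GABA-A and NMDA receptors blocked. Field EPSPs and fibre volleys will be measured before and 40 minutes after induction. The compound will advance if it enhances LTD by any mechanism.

We will induce LTD with the customary ten minutes of 100 µM DHPG. This produces about half the maximum in such slices, which is a problem when the aim is to measure capacity. Our aim is to detect any enhancement, and a submaximal response leaves room for one.

Percentage LTD will be 100 × (1 − gradient after / gradient before), using plots of EPSP slope against volley amplitude. We will compare compound and vehicle in position-matched slices within each rat, and advance the compound if it reliably increases LTD.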